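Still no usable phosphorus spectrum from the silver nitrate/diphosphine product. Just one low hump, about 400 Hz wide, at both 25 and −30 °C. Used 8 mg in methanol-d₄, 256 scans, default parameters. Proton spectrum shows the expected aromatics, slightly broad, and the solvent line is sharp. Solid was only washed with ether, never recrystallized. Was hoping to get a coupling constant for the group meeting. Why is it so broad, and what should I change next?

The hump is most likely phosphine exchanging between silver centres at a rate that smears out the coupling, which is itself several hundred hertz. The sharp solvent line rules out shimming, and −30 °C is often too warm to stop this exchange.

Go colder first, using the same tube. Try −60 and then −80 °C if the probe allows, with ten minutes to equilibrate, proton decoupling, a two-second delay and 512 scans. Look for two concentric doublets with couplings in a ratio of 1.15, from silver-109 and silver-107. Bridged species can give more complicated multiplets.

If it stays broad, suspect a little leftover diphosphine, which accelerates exchange and can survive an ether wash. Recrystallize in the dark from dichloromethane or methanol with ether, and check your original stoichiometry. Rerun in CD₂Cl₂ if it dissolves, since methanol can assist exchange and becomes viscous when cold.

The other candidate is a mixture of rings and oligomers. That should show up as several sets of cold signals whose proportions change on dilution.

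If nothing resolves, solid-state phosphorus CP/MAS often reveals the coupling, though it needs more material. For the meeting, report the shift and linewidth as consistent with exchange, and don't quote the 400 Hz as a coupling constant.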